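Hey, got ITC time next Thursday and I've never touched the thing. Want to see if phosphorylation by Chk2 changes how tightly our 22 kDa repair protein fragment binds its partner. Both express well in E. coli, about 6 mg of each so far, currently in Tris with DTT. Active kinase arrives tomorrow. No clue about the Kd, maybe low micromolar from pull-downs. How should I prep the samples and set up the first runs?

Make phosphorylated and mock-treated fragment from one batch, then start with 20 µM fragment in the cell and 200 µM partner in the syringe.

When Chk2 arrives, run a small time course with 50 µM fragment, 0.5 µM kinase, 1 mM ATP and 10 mM MgCl₂ at 30 °C, sampling at 1, 4 and 16 hours. Aim for over 90% phosphorylation by intact mass or Phos-tag gel. Check untreated fragment too, since E. coli may occasionally add phosphate that would blur your comparison. If it has, treat the batch with lambda phosphatase and repurify first. Scale up to 2.5 mg, alongside a mock without kinase, and remove ATP and kinase by gel filtration.

By Wednesday, dialyze both fragments and the partner in one beaker of 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. DTT disturbs the baseline, and mismatched buffers can swamp binding heats. Save the dialysate for dilutions and rinses, spin the samples, and measure concentrations afterward.

On a 200 µl instrument, allow 300 µl for the cell and 70 µl for the syringe per run. Use 25 °C, 750 rpm, one discarded 0.4 µl injection, then eighteen 2 µl injections 150 seconds apart. Practice bubble-free loading with water, and include a partner-into-buffer control.

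If binding doesn't saturate, raise both concentrations threefold. If the trace is flat, try 15 °C, since binding enthalpy can be near zero at one temperature. Once it works, run each form at least twice.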